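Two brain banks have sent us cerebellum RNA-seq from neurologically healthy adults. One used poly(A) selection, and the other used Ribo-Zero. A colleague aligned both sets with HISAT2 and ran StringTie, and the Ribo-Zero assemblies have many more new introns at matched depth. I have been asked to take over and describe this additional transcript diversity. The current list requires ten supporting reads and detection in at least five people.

Those thresholds guard against random noise, but my worry is a systematic error. Given two similar repeats close together, HISAT2 may place half of an imperfectly matching read in each and call the gap an intron. That can happen in person after person, with convincing motifs and anchors. Ribo-Zero keeps the intronic RNA that feeds it, so the affected share of spliced alignments could be five to eight times that of the poly(A) bank.

So I go back to the BAMs. EASTR will compare the sequence surrounding each donor site with that surrounding its acceptor, and use genomic copy number to decide which look-alike pairs to flag. I will strip out their alignments, screen the guide GTF because annotated introns can be suspect too, and reassemble.

Nearly everything removed should be unannotated and weak in SpliceAI, and reference transcripts should barely change. Those checks matter because the screen has little experimental validation. My report will give each bank's flagged fraction and its distinct junction count after filtering, and will interpret only the difference left.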